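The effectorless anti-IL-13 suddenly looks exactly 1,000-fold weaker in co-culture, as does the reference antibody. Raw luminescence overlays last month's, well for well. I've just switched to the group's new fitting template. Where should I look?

Look at the concentration units in the new template. Unchanged raw signal and an identical 1,000-fold shift for both antibodies point to the analysis, so there is no need to repeat the experiment.

1. Check the input and output units first. Entering nM values where the template expects µM, or ng/mL where it expects µg/mL, gives exactly this result. So does an IC50 calculated in pM but labelled nM.
2. If the template converts mass to molarity, check the molecular weight. An IgG is about 150,000 Da, and entering 150 in a field expecting daltons inflates every concentration 1,000-fold. As a check, 1 µg/mL should come out at about 6.7 nM.
3. Inspect the dilution series and log transform. The template may start from the stock concentration, omitting a 1:1,000 predilution, or apply a unit conversion twice. For 1 nM, the log value should be -9 in molar units or 0 in nanomolar units.

The quickest test is to paste last month's data into both templates and compare the concentration columns actually used for fitting. If they differ, the error is in the entry or conversion. If they match, look at the formula and label in the IC50 output cell. The Hill slope and plateaus should be unchanged, with log IC50 displaced by exactly 3.

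Correct the field and refit, or use the old template until the new one is fixed. Potency relative to the reference should still be valid because the factor cancels. Tell whoever maintains the template, since other people's absolute IC50 values may be affected too.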